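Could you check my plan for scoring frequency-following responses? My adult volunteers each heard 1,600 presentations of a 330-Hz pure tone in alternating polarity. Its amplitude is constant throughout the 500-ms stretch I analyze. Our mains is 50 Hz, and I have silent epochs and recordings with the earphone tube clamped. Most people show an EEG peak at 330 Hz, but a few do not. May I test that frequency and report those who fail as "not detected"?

Yes. Testing one frequency can miss responders when the tone is amplitude-modulated, because the sound then contains sidebands at the carrier plus and minus the modulation rate, and a healthy listener may respond detectably only at one of them. Yours is a pure tone of constant amplitude. It has no sidebands, so 330 Hz is the right target.

Average each polarity in the time domain and subtract the averages. Transform the 500-ms stretch without padding, as it holds exactly 165 cycles. Divide the power at 330 Hz by the mean of 20 neighboring bins, choosing them to avoid the mains harmonic at 350 Hz. With a single target, use F(2, 40) at 0.05, which requires a ratio above 3.23.

Apply the same test to a matching number of silent epochs to estimate false positives, and confirm that the clamped recordings show no peak. For anyone who fails, look over the noise level and the number of accepted trials, then report "not detected" as planned. That result alone does not show a hearing problem.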